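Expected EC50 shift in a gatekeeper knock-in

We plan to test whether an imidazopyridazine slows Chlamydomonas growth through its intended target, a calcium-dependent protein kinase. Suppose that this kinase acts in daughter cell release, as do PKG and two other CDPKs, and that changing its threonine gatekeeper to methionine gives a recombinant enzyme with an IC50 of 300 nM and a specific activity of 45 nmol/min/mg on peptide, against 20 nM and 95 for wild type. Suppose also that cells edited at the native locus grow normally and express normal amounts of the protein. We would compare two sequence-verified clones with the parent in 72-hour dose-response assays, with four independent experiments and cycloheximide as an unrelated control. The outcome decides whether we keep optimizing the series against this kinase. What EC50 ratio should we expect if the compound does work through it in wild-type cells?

The IC50 moves 15-fold, but your mutant also has only 47% of wild-type activity. With normal protein levels, the edited cells start out as though half the kinase were already inhibited. Normal growth doesn't remove that problem, since it could mean either spare capacity or compensation by other kinases.

Suppose growth is halved when activity falls to 20% of the wild-type level. With simple inhibition, the parent gets there at 80 nM and the mutant at about 410 nM, a ratio of five. If the threshold is 40%, the figures are 30 and 55 nM, a ratio below two. Even with a very large reserve, the ratio only approaches seven. Uptake should largely cancel between strains, although a gatekeeper change can alter ATP affinity and move these numbers either way, and activity on peptide may not match that on the real substrate.

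Then there are PKG and the two other CDPKs acting in the same release step. They have related ATP sites, and any with a small gatekeeper could plausibly bind your compound. If one becomes limiting at three times the parental EC50, the shift stops near three however resistant your enzyme is. Worse, if the edited cells grow normally by leaning harder on one of those kinases, they may become more sensitive to its inhibition. That could cancel the shift or reverse it, even though your kinase really is the main target in the parent.

Two clones and four experiments should take care of clonal oddities and ordinary noise, and cycloheximide will reveal general changes in drug sensitivity. None of them would reveal this altered dependence, which both clones would probably share.

I would expect a modest ratio, around two to five if the compound spares the other kinases, and near one or even below if it doesn't. I am fairly sure it will fall well short of 15, but these facts cannot fix a number. A reproducible increase would support your target, while a flat result would not justify dropping the series. Before letting this assay decide, measure the compound against PKG and the other two CDPKs, because a missing shift only counts substantially against your target if they are spared.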